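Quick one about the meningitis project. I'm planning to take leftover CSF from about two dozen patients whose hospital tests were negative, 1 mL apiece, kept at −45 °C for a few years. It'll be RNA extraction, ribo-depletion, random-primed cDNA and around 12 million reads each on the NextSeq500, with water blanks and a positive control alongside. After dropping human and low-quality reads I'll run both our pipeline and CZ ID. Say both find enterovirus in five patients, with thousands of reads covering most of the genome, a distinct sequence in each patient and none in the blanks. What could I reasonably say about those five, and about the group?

The first thing I'd weigh is contamination, since CSF contains so little nucleic acid. But carryover or index misassignment would tend to give sparse reads or sequences matching another sample or the positive control. Explaining your result would take five separate sources that each supplied most of a genome and missed every blank, which is very unlikely. The two pipelines share the same reads, so their agreement supports the classification, while the distinct genomes and clean blanks support the patient origin.

Storage matters in the other direction. Years at −45 °C, especially with any thawing, could cost you some RNA and hide low-titre infections. That couldn't create enterovirus genomes, and your coverage would show that usable RNA survived in those five.

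You could reasonably say that those five had enterovirus RNA in their CSF and that, given a compatible illness, enterovirus was the probable cause of their meningitis. It is a well-established cause, and CSF is normally sterile. You can probably type the viruses wherever VP1 is covered, and RT-PCR on any remaining material would give independent confirmation. Check whether the hospital actually tested for enterovirus before calling these assay failures.

For the group, sequencing would have found a likely cause in about a fifth of these unexplained cases, with a rough 95% interval of 7 to 42%. That describes this selected set rather than meningitis generally. The other nineteen or so remain unexplained, since a negative result doesn't exclude infection.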